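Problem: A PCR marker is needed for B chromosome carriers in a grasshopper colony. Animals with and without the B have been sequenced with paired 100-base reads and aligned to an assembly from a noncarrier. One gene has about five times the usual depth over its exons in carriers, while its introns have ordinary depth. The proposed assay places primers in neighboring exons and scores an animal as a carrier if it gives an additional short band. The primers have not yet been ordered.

Establish whether the extra copies contain introns before choosing primers. The proposed band depends on their being intronless retrocopies. Complete duplicates can give the same coverage if their exons stayed conserved while their introns diverged too far for short reads to align. In that case, the assay could score every carrier as negative.

1. Divide each animal's depth by its genome-wide mean. Calculate the carrier-to-noncarrier ratio R separately for exons and introns. For a single-copy diploid locus, extra copies number about 2R − 2, using the exons, so a ratio of five suggests eight. Check that poor noncarrier coverage is not inflating R.

2. Obtain long reads from carriers and noncarriers and use a genomic aligner. Carrier excess across exons and introns, with many more variants in the introns, indicates complete duplicates.

3. Realign candidate long reads, including clipped and unmapped ones, with a splice-aware tool such as GMAP. Directly joined exons support a retrocopy. Do this even if step 2 showed no excess, because standard NGM-LR or BLASR settings can miss retrocopies. Keep this pass separate, since it can leave most ordinary genomic reads unmapped.

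4. If long reads are unavailable, search for carrier-specific exon-exon junctions. Assemble clipped ends and unmapped mates of exonic reads to see whether they enter the next exon or a divergent intron. Clipping alone fits both structures. These checks follow from the mechanism, but comparing read types is the demonstrated approach.

5. Confirm that the structure explains all the alignments and recurs in other carriers.

For a supported retrocopy, keep the proposed design. For complete duplicates, place primers in intronic sequence specific to the B. Without structural evidence, record only that the exons are amplified. Both alignment errors are known from one group of fishes and their frequency is unmeasured, so validate either assay on animals of known karyotype.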